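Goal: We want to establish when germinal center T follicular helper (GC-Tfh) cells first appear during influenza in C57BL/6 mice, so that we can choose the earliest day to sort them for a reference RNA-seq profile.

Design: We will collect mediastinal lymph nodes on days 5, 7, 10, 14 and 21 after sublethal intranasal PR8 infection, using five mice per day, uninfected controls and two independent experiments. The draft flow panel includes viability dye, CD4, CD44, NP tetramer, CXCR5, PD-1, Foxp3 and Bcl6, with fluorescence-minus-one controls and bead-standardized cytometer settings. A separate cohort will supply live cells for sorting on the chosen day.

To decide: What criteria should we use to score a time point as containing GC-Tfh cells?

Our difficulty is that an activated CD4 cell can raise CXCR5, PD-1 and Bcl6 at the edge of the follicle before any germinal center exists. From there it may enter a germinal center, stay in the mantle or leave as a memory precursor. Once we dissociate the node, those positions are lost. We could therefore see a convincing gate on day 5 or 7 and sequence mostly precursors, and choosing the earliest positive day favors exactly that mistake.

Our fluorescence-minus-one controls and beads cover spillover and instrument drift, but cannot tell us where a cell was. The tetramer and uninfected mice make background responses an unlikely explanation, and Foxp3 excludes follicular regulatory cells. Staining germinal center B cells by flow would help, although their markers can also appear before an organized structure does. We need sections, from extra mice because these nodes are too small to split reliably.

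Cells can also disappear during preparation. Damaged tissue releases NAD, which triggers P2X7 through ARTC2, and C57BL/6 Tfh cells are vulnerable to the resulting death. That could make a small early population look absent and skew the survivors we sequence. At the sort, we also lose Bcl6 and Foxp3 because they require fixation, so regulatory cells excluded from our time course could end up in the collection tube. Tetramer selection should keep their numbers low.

Quick, cold handling should limit the cell loss, but we still have to ask how much Bcl6 counts as high. Precursors already express it, so they could pass a threshold set on our staining controls and still dominate the gate when the first germinal centers appear. Cells with intermediate CXCR5 and PD-1 in the same node give us a better reference.

We should measure Bcl6 mean fluorescence in fixed high and intermediate gates among live, CD44-high, tetramer-positive, Foxp3-negative CD4 cells. A day qualifies when intensity in the high gate clearly exceeds that in the intermediate gate and matched sections show GL7-positive, IgD-negative germinal centers, in most mice in both experiments. We then sort on the first such day.

Labs differ on how early Bcl6 reaches its full level, so we should check the raw intensities across our own five days. Our fixed samples should also confirm that, on the chosen day, the surface gate alone captures mostly cells with that higher Bcl6 level and no Foxp3.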